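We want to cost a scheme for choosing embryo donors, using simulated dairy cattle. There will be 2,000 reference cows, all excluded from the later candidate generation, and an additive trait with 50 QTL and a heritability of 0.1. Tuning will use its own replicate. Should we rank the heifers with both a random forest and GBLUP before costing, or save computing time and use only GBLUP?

**Best answer:** Most people would fear that overfitting will flatter the forest, but your candidates take no part in training or tuning.

More relevant is how few causes underlie the outcome. When a small minority of predictors holds the information, shrinking them all equally forgoes gains that a selective learner can collect. GBLUP applies that uniform shrinkage, while trees can favour markers beside your biggest QTL. Using GBLUP alone could therefore pick poorer donors and overstate the cost per unit of gain.

Run both. Probably for this reason, a tuned forest can outrank GBLUP at around 50 QTL without any nonadditive effects, and your modest reference and low heritability favour it. Compare the true breeding values of each model's chosen donors over about 20 shared replicates. Repeat with 100 and 5,000 QTL before budgeting on any advantage, because extra QTL pull the forest down and leave GBLUP almost untouched.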